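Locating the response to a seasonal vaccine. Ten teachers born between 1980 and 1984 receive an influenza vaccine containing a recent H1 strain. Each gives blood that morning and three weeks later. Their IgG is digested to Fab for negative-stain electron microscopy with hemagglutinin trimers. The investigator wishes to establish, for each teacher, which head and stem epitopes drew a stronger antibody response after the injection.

Epitope maps arise from Fabs that remain on a trimer through size exclusion and staining. B cell activation is less demanding, because many receptors bind together. A vaccine can therefore expand antibodies from childhood memory whose Fabs leave no trace on the vaccine hemagglutinin, although they bind an older one stably.

For these teachers, prepare seasonal H1 trimers from about 1986 and 1999 alongside the vaccine trimer. Combine each blood draw with each trimer separately, giving six maps per person, and keep the interval before staining short and constant. Read the maps in pairs, before against after on the same antigen. A site counts as boosted if it appears or increases in any pair. A site equally occupied on the 1986 trimer at both visits demonstrates only existing immunity, which is why that baseline is indispensable.

Such hidden boosts are thinly documented, and their frequency within H1 is unknown. Confirm sites seen solely on older trimers through competition assays on both sera, and record unobserved sites as undetected.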